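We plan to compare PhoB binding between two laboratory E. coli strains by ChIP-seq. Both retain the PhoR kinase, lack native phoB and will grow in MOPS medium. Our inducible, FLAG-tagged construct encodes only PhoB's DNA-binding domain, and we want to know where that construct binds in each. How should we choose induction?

Comparing a response regulator between strains raises the question of whether equal protein means equal active protein. With full-length regulators, phosphorylation can differ about fivefold and hide sites in either strain. Labs disagree on how generally that happens, so for those you would check with two doses, Phos-tag gels and site-by-site enrichment.

That problem requires a phosphorylation switch, however. PhoB's is in the receiver domain, which your construct lacks, so differences in PhoR activity can't change its active fraction.

Choose one dose per strain that gives clean peaks and matching FLAG signal on a Western blot. Run replicates with untagged and uninduced controls, and compare the strains using identical thresholds.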